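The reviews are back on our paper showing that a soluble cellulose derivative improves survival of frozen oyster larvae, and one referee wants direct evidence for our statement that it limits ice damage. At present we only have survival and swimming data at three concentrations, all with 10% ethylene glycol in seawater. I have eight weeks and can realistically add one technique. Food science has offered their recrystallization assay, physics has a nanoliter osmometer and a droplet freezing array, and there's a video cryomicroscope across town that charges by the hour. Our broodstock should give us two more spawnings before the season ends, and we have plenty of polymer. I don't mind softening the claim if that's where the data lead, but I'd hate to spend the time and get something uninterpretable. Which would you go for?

I'd take the recrystallization assay. It tests a plausible mechanism for your polymer and needs no larvae. The osmometer measures thermal hysteresis, which you probably won't see, and the droplet array addresses nucleation, which matters little if you seed. The cryomicroscope is better for a claim about intracellular ice, but risky with only two spawnings.

The main trap is that 10% ethylene glycol in seawater melts at around −6 °C, so a standard anneal leaves little ice. Spend week one finding a temperature where the blank coarsens clearly, starting around −12 to −15 °C.

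Then run your three concentrations in that medium against the blank, a positive control such as polyvinyl alcohol or antifreeze protein, and PEG at similar viscosity. Use three independent preparations, image at 0, 30 and 60 minutes, and measure at least 100 grains per sample blind. If splats are too slushy, use a coverslip sandwich.

Use one spawning to compare your polymer with both controls on larvae, keeping the other as backup. If survival tracks grain growth, write that the polymer "inhibits ice recrystallization in the freezing medium, which may contribute to improved survival." If the positive control works and your polymer doesn't, sandwich spare larvae at your freezing density with and without it, since a polymer may inhibit only when cells are present. That's a long shot with larvae, but cheap to check. If that is negative too, report both and drop the ice claim. The survival result stands either way.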